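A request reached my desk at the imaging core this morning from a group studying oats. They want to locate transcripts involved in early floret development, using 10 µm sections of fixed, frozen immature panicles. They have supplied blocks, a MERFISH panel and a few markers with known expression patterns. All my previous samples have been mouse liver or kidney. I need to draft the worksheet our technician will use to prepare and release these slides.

Normally I would write "clear until transparent", but that could fail every good oat slide. Our reagents are unlikely to remove cell walls, and comparable wheat tissue images well without vanishing. Fluorescent background is the relevant obstacle.

The worksheet will instead require paired 10× DAPI-channel images, with matching recorded illumination, before and after photobleaching in 70% ethanol. Bleaching precedes hybridization and lasts 3–8 hours, depending on remaining brightness. For hybridized, embedded sections, I will specify clearing buffer with proteinase K at 47 °C for one day, followed by one to four days at 37 °C with the enzyme omitted. I will underline that seeing tissue is no reason to repeat digestion.

Release requires a run-day background check before staining, another 3 hours of bleaching if high, and confirmed DAPI and PolyT staining. Slides pass with diminished autofluorescence and clearly contrasting nuclei.

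I have no validation for oats, so I will test the clients' markers on one slide and archive its images for calibration. Our mouse samples stay on the manufacturer's protocol.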